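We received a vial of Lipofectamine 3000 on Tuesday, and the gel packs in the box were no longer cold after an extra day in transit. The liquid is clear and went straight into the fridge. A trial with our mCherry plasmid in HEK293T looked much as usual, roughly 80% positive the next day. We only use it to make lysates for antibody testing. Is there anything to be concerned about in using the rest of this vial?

No, carry on using it. Lipofectamine 3000 generally tolerates a short spell at ambient temperature, and 80% positive cells in your usual system is the best evidence that this vial is fine. That trial also covers the P3000 reagent, if you used the tube from the same shipment. Even a small drop in activity would hardly matter for antibody test lysates.

Keep both tubes tightly capped at 4 °C, away from the back wall of the fridge, since freezing is more damaging than brief warmth. Use your normal amounts, with no need for further testing or a replacement.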